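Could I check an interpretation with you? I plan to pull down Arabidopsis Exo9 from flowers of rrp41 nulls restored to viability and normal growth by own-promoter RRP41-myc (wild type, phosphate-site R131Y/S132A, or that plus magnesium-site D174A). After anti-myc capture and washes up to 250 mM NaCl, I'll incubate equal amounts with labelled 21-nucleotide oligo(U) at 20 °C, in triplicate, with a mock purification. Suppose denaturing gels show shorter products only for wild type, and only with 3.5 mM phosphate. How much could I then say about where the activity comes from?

Starting in the plant, the mutations could destabilise RRP41 or keep it out of the ring, so that the mutant preparations lacked exosome altogether. But RRP41 is essential, and both variants restore normal growth to the null, which is strong evidence that they fold and assemble. They could still be somewhat more fragile during capture and washing, but to erase the activity, most of the complex would have to fall away. That is unlikely, and checking that your equal amounts contain similar levels of the other core subunits would settle it.

The beads could also bring along another nuclease. Hydrolytic partners such as RRP44 or RRP6-like proteins would not need phosphate. Organellar polynucleotide phosphorylase would, and it is released when flowers are ground, but it would have to be absent from the mock and both mutants while staying with wild type. Substitutions inside the RRP41 catalytic pocket are very unlikely to produce that selectivity.

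In the reaction, phosphorolysis removes nucleotides from the 3′ end as UDP. With a 5′ label, the shortened RNA stays visible while the released UDP goes unseen, so the gel shows trimming without identifying the leaving product. Phosphate could in principle merely stimulate hydrolysis, but a requirement for both phosphate and its binding site in an RNase PH-type protein makes that a strained explanation.

You could therefore conclude with good confidence that purified Arabidopsis Exo9 has a phosphate-dependent ribonuclease activity requiring the RRP41 active site, with RRP41 almost certainly the phosphorolytic subunit. Detecting UDP by thin-layer chromatography, using uniformly labelled RNA, would confirm the chemistry directly. The result would not establish a separate role for D174, since the double mutant is already inactive, or tell you which RNAs are trimmed in the plant.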